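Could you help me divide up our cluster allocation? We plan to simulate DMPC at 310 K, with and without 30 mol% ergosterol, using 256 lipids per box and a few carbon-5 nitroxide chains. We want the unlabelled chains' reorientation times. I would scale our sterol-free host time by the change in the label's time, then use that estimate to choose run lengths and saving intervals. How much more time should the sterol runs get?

Most people would first ask whether the bilayer could gel, but 310 K is well above DMPC's melting transition. My concern is that your schedule borrows a change in speed from one molecule and applies it to another. A reporter can share its neighbours' alignment while responding quite differently in rate, so even a ratio may fail to transfer.

If your label slows more than the chains do, you will overstate the sterol's effect and may save frames too sparsely to resolve the host's decay. For DMPC with ergosterol, that is only a suspicion. It comes from simulated fluid DPPC, where cholesterol can strongly order carbon 5 while barely changing its effective correlation time, even as the nitroxide there slows about twofold. The cause is unknown and other labs' results are mixed, so check before dividing the allocation.

Run a pilot of each composition with closely spaced frames. For the host, take the normalised cross product of the two C–H bonds at sn-2 carbon 5, and for the label, that of the two N–C bonds. Fit each second-rank correlation function with two exponentials and a plateau. The plateau gives the squared order parameter, and the weighted mean of the decay times gives the effective time. Don't derive that time from a cone model with fixed diffusion, which in DPPC predicts a speed-up that doesn't appear. Then set the saving interval from the fastest decay, and make each run many times longer than the slowest curve takes to level off.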